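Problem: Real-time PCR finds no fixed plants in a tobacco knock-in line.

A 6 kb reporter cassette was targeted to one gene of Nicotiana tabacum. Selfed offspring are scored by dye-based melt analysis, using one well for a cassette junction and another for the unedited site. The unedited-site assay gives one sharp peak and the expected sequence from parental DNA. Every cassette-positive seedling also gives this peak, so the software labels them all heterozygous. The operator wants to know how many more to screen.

Accepting those labels could mean discarding the very homozygotes you want. Tobacco is allotetraploid. While an unedited target is present, it can outcompete its homeolog for the primers. Once both alleles hold the cassette, the homeolog may amplify instead, giving a product of the same length and nearly the same melting temperature. Parental DNA and no-template wells cannot expose this.

Before screening more seedlings, do the following.

1. Count the carriers, n. With disomic inheritance, the chance that none is homozygous is (2/3)^n, which is under 1% by twelve.

2. Align the target with its homeolog and paralogs, and locate diagnostic bases between the primers. Short real-time amplicons may contain none, in which case lengthen the amplicon.

3. Most importantly, recover the unedited-site product from the cassette-positive seedlings' own wells and sequence it. Compare it with each gene copy and the genomic portion of the junction product. Target sequence supports one unedited allele. Consistent homeolog bases indicate a probable homozygote.

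4. If the homeolog appears, redesign the primers so that their 3' ends mismatch it at more positions, moving outward if necessary. Accept the new assay when suspected homozygotes lose the peak and heterozygous siblings keep it. Run one homozygote on every later plate.

5. If the products are all on target and a sizeable family still lacks homozygotes, suspect the integration. Test both junctions. One that will not amplify may signal a deletion or rearrangement, but it does not prove one. Favor another event, and do not count on Mendelian ratios from this one.

6. Verify any plant chosen as a founder by running the junction assay on about 16 unselected selfed offspring. A homozygote gives only positives, whereas a normal heterozygote gives at least one negative 99% of the time. Antibiotic resistance is no substitute if stray cassette copies may be present.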